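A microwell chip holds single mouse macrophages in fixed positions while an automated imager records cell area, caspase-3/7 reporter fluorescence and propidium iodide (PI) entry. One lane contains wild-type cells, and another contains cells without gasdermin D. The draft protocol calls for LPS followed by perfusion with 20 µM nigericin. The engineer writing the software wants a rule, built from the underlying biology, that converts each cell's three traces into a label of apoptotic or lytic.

A quick rule equating expansion with lysis would mislabel apoptotic knockouts, while one equating reporter signal with apoptosis would mislabel pyroptotic cells.

First, shape reflects both the death program and the stimulus. Apoptosis shrinks cells, but nigericin can inflate knockouts despite active apoptotic caspases, probably because the ionophore upsets osmotic balance. Area therefore becomes more informative when 5 mM ATP replaces it. ATP contributes temporary blebs, so ignore these and add an NLRP3-inhibited ATP lane.

Second, both deaths activate the reporter, but apoptosis does so while the membrane still excludes PI. The distinguishing quantity is therefore:

Lag = PI onset time − reporter onset time.

Preload both dyes for two hours, take a baseline, and sample every few minutes from stimulation until beyond two hours. Slow reporter entry can shorten the apparent lag.

Third, wild-type cells lyse directly, so their lags define simultaneity. No validated cutoff exists. Assign apoptosis to shrinking, fragmenting cells with lags clearly above that range, primary lysis to swelling cells within it, and ambiguous to conflicts.

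Experience elsewhere is mixed, so test both stimuli on the chip before fixing the rule.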